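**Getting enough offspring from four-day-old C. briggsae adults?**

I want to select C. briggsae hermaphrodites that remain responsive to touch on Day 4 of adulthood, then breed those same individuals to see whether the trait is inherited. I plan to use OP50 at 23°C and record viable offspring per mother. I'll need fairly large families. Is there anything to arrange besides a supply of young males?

**Best answer:** It is worth testing a short FUdR treatment. People normally exclude this drug from crosses because it keeps progeny from hatching. In C. elegans N2 on OP50 at 23°C, however, hermaphrodites that are pulsed and then mated on Day 4 have more offspring than those that are only mated. Males alone therefore may not give you the largest families. Applying this to C. briggsae is an extrapolation, so begin small.

1. Synchronize your strain by egg preparation and divide it into two groups.
2. Expose one group to 25 µM FUdR from 48 until 72 hours after the preparation. That is the N2 schedule, so note what stage your animals have reached at each end.
3. Wash them onto seeded plates containing no drug. Transfer the untreated group identically and give both plenty of food, so that handling cannot explain a difference.
4. Run your touch assay on adult Day 4. For N2 this falls six days after egg preparation, and you should confirm the timing in your strain.
5. That day, place each selected hermaphrodite on her own plate with Day 1 C. briggsae males, using the same number throughout.
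6. Count viable offspring per mother, including mothers with none. Eggs that never hatch are no use to you.
7. Examine the young for poor growth or abnormal movement. Their health after a maternal pulse is still uncertain, and that matters when you will be scoring their behavior.

Why would a drug that blocks hatching improve later fertility? The mechanism hasn't been worked out, so it offers no way to predict the response of another species.

Go by your own counts. If males alone give adequate families or do just as well, stay drug-free. If you need larger families and the pulse clearly delivers them, add it to your protocol.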